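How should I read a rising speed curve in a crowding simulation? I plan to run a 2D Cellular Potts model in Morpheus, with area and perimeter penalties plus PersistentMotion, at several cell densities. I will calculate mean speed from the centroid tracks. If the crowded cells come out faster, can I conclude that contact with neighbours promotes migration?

Best answer: First repeat the whole density series with ConnectivityConstraint added and nothing else changed, and confirm that a lone cell still migrates. This setting requires each cell to stay in one piece. With Morpheus PersistentMotion in 2D, speed rises with density when it is absent and falls when it is present, so your planned curve alone could have you crediting biology for a trend that one setting reverses. Plot both series together. If the speed-up survives, keep it. If it vanishes, report it as dependent on the connectivity setting.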